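When a medium already provides the equivalent of a factor, supplying that factor reveals little. Some bacterial mutants grow poorly in metal-stripped medium and recover with manganese. Include a little iron, however, and they can grow normally with or without manganese, possibly because many enzymes accept either metal. A routine recipe choice erases the difference being sought.

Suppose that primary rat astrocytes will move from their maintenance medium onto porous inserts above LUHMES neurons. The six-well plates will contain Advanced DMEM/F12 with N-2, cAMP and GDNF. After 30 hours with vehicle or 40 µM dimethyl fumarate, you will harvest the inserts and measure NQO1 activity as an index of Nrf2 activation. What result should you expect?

Here too, a rich recipe is assumed to be neutral, although any part of the treatment's work that it performs will vanish from the comparison.

| Role | Bacteria | Astrocytes |
|---|---|---|
| Tested addition | Manganese | Dimethyl fumarate |
| Background input | Iron | Something about the medium |
| Control that reads high | No manganese | Vehicle |
| False conclusion | Manganese is irrelevant | The drug is inactive |

In human astrocytes, Advanced DMEM/F12-based neuronal medium can increase basal Nrf2 activity independently of neurons, cAMP and GDNF, and Keap1-directed activators can lose all effect in co-culture. Suspect a result near 1-fold, although rat cells need their own check.

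Iron can simply be omitted, but here no ingredient has been identified. Compare whole media before deleting supplements or adding inserts. Give rat astrocytes alone the planned treatments in maintenance medium, neuronal medium and Neurobasal/B-27. High vehicle readings with little further induction would suggest saturation. Take forward a medium with a near-maintenance baseline and a clear response, and verify both that response and neuronal differentiation in the assembled culture.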